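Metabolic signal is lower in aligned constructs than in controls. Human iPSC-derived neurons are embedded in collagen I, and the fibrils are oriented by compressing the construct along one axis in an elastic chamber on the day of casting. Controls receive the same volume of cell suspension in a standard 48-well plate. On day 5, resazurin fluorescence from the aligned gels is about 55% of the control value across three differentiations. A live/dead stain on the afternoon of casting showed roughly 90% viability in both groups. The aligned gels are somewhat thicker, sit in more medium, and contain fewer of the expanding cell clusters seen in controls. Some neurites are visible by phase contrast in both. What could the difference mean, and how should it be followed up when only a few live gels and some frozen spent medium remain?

My best bet is that the controls contain more proliferating cells, with assay geometry adding to the gap. Expanding clusters in iPSC-derived cultures usually indicate residual progenitors or non-neuronal cells, so the 55% figure need not mean that neurons were lost.

Geometry could even explain all of it. Extra medium dilutes the resorufin, and 1.8 times the assay volume would give about 55% of the signal from identical cells. Thicker gels also exchange dye more slowly. Delayed death from compression or poor oxygen supply is less likely, but staining on the day of casting would have missed it.

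First, multiply each blank-subtracted reading by its total assay volume, assuming you read equal aliquots at the same resazurin concentration. If the gap closes, dilution is sufficient to explain it.

Then make each remaining gel do two jobs. Apply a fixable dead-cell dye, wash, fix in 4% PFA, and stain with DAPI and for MAP2 and Ki67, adding SOX2 on a separate piece if possible. Image through the full depth and estimate counts per whole gel. Similar neuron numbers with more Ki67-positive cells in controls indicate overgrowth. Fewer neurons throughout suggest compression injury, while loss in the deepest regions suggests poor diffusion. With so few gels, treat the result as provisional.

Use the frozen medium for glucose and lactate, correcting for volume, time since feeding and fresh medium values. Proportionally lower consumption and production would fit fewer cells, whereas more lactate per glucose consumed would hint at hypoxia. LDH loses activity on freezing, so a low result would not exclude death.

Next time, cast uncompressed controls in the same chambers, match thickness and medium volume, include cell-free blanks, and check viability on days 1, 3 and 5. If overgrowth is confirmed, try 1 to 2 µM cytarabine for 48 hours in both groups, checking neuronal tolerance first. For injury, try compressing while the collagen is still partly liquid, about five minutes after casting at room temperature. Compressing a set gel can kill primary neurons over several days, though yours may differ. If injury persists, compress more slowly or less far, and for deep cell loss, cast thinner gels.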